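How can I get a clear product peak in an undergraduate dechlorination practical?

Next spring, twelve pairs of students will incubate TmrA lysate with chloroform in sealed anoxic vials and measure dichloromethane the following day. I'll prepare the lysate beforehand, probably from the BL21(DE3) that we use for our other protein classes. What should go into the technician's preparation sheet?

The students' peak comes from TmrA molecules that carry cobalamin and both iron-sulfur clusters, so making the polypeptide alone isn't enough. BL21(DE3) can leave you with a feeble signal, whereas DH5α gives several times as much product.

Specify DH5α carrying the gene in pTrcHisA, plus pRSFDuet-BtuCEDFB for B12 uptake. Tell the technician to keep this T7-type helper even though the strain makes no T7 polymerase, because omitting it roughly halves cobalt loading and activity.

List 1 µM hydroxocobalamin during growth, followed by cysteine, ammonium ferric citrate and 1 mM IPTG for 12 hours at 15 °C under nitrogen. Prepare and dispense the lysate anoxically.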